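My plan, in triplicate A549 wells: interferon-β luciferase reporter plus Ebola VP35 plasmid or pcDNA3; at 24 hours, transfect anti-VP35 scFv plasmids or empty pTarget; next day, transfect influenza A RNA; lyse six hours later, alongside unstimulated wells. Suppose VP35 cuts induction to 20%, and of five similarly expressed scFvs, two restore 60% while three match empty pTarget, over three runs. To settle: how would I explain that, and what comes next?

Let's walk through what these cells receive besides the intended proteins. Plasmid DNA and transfection reagent can stress cells or prime innate signalling, and a second plasmid can compete for expression machinery and lower VP35. But the empty pTarget wells get the same handling and promoter. An scFv adds the burden of a protein that may fold poorly in the cytosol, yet three similarly expressed scFvs change nothing. A general effect would have to triple induction while sparing those three, so we can set it aside.

Could the two active clones stimulate the reporter through some quirk of their own, such as aggregation? Direct activation would show in the unstimulated wells. To fool us, both would instead have to amplify the RNA response about threefold independently of VP35. We haven't excluded that, but it is less likely than two VP35 binders interfering with their target.

Then we have the separate transfections, which won't reach identical sets of cells. Our signal comes from cells that took up both reporter and RNA, and most of those should also carry the co-delivered VP35. Any that missed the scFv remain suppressed. That shrinks a rescue and cannot create one. Going from 20% to 60% recovers half the lost response, which could reflect either partial inhibition in most cells or strong inhibition in about half.

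So our best explanation is that two scFvs work inside cells and counteract VP35's suppression of interferon-β induction. The other three may bind irrelevant surfaces, bind too weakly or fail to fold there. Next we titrate the two active plasmids with and without VP35, keeping an inactive scFv for comparison, and blot for VP35 to distinguish blockade from reduced abundance. We then confirm intracellular binding by co-immunoprecipitation and rescue of endogenous interferon-β mRNA, and test whether the two compete with each other or block VP35's binding to double-stranded RNA.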